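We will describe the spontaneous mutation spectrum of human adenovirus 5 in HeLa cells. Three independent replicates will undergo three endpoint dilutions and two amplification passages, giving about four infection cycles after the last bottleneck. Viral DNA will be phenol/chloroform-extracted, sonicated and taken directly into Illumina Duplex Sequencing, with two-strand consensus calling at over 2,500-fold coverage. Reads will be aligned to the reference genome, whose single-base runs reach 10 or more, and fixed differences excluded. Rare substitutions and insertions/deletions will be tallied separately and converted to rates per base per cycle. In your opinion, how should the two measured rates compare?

A duplex call means that the amplified descendants of two strands agree. For substitutions, coincident errors are very rare, although end repair after sonication can copy damage across strands, so trim fragment ends. In long single-base runs, however, PCR repeatedly makes the same mistake, usually losing one base. Both strand families can slip independently and still agree.

Imagine the virus made no indels at all. If, as a rough estimate, 1 to 10% of strand consensuses slipped at a run of ten or more, matching errors would appear in about one per 10,000 to one per 100 molecules. At 2,500-fold coverage, several such runs could yield from one to over a hundred false calls. For comparison, you have about 90 million duplex bases, so a plausible substitution rate near 10⁻⁷ over four cycles gives only about 35 real substitutions. The artefact can therefore rival your whole signal. Viral polymerase also slips at these runs, so location cannot separate the two. Replicates would reproduce the artefact, and excluding fixed differences leaves it untouched.

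Although substitutions should dominate in ordinary sequence, I would expect the measured indel rate to be comparable to the substitution rate, or even higher, with calls concentrated in long runs. That ratio would not be a trustworthy viral spectrum. Report runs separately, check whether their indels disappear with larger families and stricter consensus, and process cloned DNA containing the same runs alongside, remembering that it carries some real slippage too. Until then, treat the indel rate as an upper bound.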